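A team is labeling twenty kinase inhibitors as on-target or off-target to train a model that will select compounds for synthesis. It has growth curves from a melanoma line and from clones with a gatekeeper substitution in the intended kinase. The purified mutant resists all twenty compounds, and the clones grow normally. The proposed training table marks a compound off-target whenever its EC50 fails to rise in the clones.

**1. Why might the model learn the wrong chemistry?**

The mutant could be half as active, with a backup kinase sustaining growth. Compounds hitting both kinases could then show no resistance, or hypersensitivity, and be mislabeled.

**2. What should precede labeling?**

Measure drug-free phosphorylation of a separate substrate per unit enzyme, and prefer the resistant allele nearest normal activity. Screen paralogs and coexpressed pathway kinases for inhibition. Then run curves including a selective backup inhibitor, a backup-sparing target inhibitor that the mutant resists, and an unrelated drug. Estimate R = EC50(mutant)/EC50(parent) from independent log ratios, with intervals that resolve 1.5-fold changes.

**3. Which labels are defensible?**

Clear resistance specific to target inhibitors supports "on-target." With a weakened allele, R near one means "unresolved." Hypersensitivity shared with the backup inhibitor, but absent for the sparing and unrelated drugs, suggests compensation and also means "unresolved." Keep those compounds out of training. Evidence for compensation is limited to one kinase, so check whether restoring full activity removes the hypersensitivity.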